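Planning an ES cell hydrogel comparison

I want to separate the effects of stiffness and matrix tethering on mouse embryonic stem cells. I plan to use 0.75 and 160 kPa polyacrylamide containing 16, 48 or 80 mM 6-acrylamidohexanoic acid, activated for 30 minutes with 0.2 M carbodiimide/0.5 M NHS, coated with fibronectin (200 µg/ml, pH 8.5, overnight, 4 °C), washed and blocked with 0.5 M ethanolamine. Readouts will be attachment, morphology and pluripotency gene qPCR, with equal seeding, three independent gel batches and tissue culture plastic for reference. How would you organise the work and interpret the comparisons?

Your six gels form a useful factorial design, since the polymer network mainly sets stiffness while aminohexanoic acid groups set the density of anchoring sites.

One concern is that different gels could bind different amounts of fibronectin, making ligand supply look like mechanics. That would matter if some surfaces fell below the coverage needed for adhesion. However, 200 µg/ml overnight is a large excess, and even 16 mM should offer many more sites than a protein layer needs. I would expect broadly similar coverage, with anchor concentration mainly changing the number of bonds holding each molecule. Fibronectin immunostaining can confirm this.

The charged comonomer can also alter swelling and modulus. Such shifts should be small beside your roughly 200-fold stiffness contrast, but measure the equilibrated gels before attributing a modest difference within one stiffness to tethering.

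I would go ahead, making all six formulations in each batch and running them together with one cell suspension, one medium and fibronectin-coated plastic. Score attachment at about 24 hours, then morphology and Nanog, Esrrb, Klf4 and Tfcp2l1 expression at about 48 hours. Include inhibitor or LIF withdrawal, because full 2i/LIF may mask differences. Fit stiffness, anchor concentration and their interaction, with batch as a block. A soft-versus-stiff difference persisting at 48 and 80 mM supports a stiffness effect, while a trend within one stiffness supports tethering. Expect rounder colonies on soft gels, more spreading on stiff ones and the weakest attachment at 16 mM. Treat plastic as a benchmark only.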